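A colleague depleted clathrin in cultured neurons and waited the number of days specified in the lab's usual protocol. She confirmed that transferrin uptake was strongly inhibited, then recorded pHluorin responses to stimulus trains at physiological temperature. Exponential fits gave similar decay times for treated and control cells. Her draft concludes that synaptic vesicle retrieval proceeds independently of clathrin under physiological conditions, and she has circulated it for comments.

The conclusion assumes that enough depletion to stop transferrin is enough to stop retrieval. The two have different requirements. Roughly one quarter of the usual clathrin can leave retrieval looking healthy while uptake is severely impaired. With roughly one eighth, retrieval largely shuts down too, and neither warmth nor strong stimulation reliably gets around it. The essential revision is to show where her cells sit on that scale.

First, she should carry the experiment through to a loss of about 90% or greater. Once the loss nears 70%, she needs daily samples, because the transition is narrow.

Second, she should immunostain at every time point, subtract background, and take the ratio of transfected cells to adjacent untransfected ones. That ratio should decide when to stop, since a fixed waiting period gives different depletion in different cultures.

Third, each time point needs both functional assays. Depleted cells can respond less to long trains, so traces should be expressed as (F − baseline)/(peak − baseline). The initial slope, in percent per second, should replace exponential fits, which become unreliable as recovery flattens.

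Fourth, the central figure should show uptake and retrieval versus remaining clathrin. An unbroken retrieval plateau would establish tolerance of the tested range and nothing further. Disagreements with other papers should be examined at equal depletion before separate pathways are proposed.

Fifth, a block needs validation. Adding back wild-type clathrin should restore retrieval, other endocytic proteins should keep their levels, and an acidic bath should extinguish the persistent fluorescence, ruling out slow acidification inside the terminal.

Results elsewhere are mixed, and these fractions reflect cell-body staining in one preparation, so she should check them in hers. Her discussion should also acknowledge that prolonged depletion can have indirect effects despite rescue, and that this assay cannot resolve ultrafast events or show which step is defective.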